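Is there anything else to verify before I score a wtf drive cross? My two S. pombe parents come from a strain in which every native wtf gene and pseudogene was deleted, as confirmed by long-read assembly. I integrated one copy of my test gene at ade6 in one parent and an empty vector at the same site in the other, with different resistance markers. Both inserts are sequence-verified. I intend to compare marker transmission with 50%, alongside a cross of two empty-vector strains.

You can go ahead as planned. Extra sequencing is needed when the parents carry other wtf genes, because gene conversion during routine crosses can turn a close paralog, particularly an antidote-only one, into a suppressor. In that situation, shared ancestry is no guarantee, and you would sequence the closest paralogs in both parents.

Your background has no native wtf genes or pseudogenes. The insert is the only family member present, so there is no paralog to convert and none to screen.

Mate the strains, plate the spores and score both markers in several independent crosses. Calculate T as the fraction of viable haploid progeny carrying the test gene, give a binomial confidence interval, and compare it with 50% and with your control. The control will show whether the markers themselves bias recovery. If the test gene is in excess, k = 2 − 1/T estimates the fraction of spores lacking it that were killed. If transmission is even, report that you detected no drive from this construct in this background.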